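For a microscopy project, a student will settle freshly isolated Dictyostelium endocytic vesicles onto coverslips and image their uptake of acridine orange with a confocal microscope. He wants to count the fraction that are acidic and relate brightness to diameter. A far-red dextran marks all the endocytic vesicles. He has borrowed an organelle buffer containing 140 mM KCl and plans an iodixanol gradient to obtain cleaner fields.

**1. Why might his images mislead him?**
When monovalent ions exceed roughly 25 mM during isolation, these vesicles can aggregate and become less acidic. Aggregates would inflate diameters, while weaker gradients would trap less dye and lower the acidic count. Prolonged purification can also drain acidity, and ATP on the coverslip may not replenish it.

**2. How should he prepare the vesicles?**
From cell breakage through imaging, he should let 210 mM sucrose take the place of KCl. The solution also needs 20 mM HEPES free acid, 6 mM potassium sulfate, 6 mM NaCl, 1 mM magnesium chloride and 1 mM fresh dithiothreitol, with Tris setting the pH at 7.3. He should skip iodixanol, clear debris with cold low-speed spins, and pellet for ten minutes at 20,000×g. Imaging should follow quickly in that solution, supplemented with 1 mM ATP and 10 mg/ml bovine serum albumin.

**3. What must he verify himself?**
The salt effect has not held up everywhere, so he should score clumps and dye uptake at several salt levels, adjusting sucrose to match osmolarity. Acridine orange also needs a pilot showing that 2 µM nigericin releases the accumulated dye.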